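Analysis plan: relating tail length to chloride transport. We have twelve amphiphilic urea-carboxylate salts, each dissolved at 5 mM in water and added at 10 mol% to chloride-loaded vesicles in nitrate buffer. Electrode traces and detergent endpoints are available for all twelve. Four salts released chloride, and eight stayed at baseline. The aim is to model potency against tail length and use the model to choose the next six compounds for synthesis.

Modelling will wait until the eight negatives have been retested from DMSO. Self-associating salts can transport from DMSO yet show nothing from plain water, so a model of the present data could mistake a delivery effect for a tail-length effect.

All twelve salts will be remade at 5 mM in neat DMSO and added directly to stirred vesicles, without aqueous predilution. Dosing will begin at 10 mol%, which is 100 µL per 5 mL of 1 mM lipid. Larger volumes will supply higher doses, until matched DMSO blanks show appreciable leakage. Blank-subtracted efflux at 270 seconds will be fitted to the Hill equation, and the dose giving 50% efflux will enter the model. Salts that never reach 50% will enter as bounds.

Evidence for this default comes from one family and is mixed, since some members perform similarly from 95:5 water/ethanol in a pH-gradient assay, for unknown reasons. We will therefore compare all three solvents on representative salts, holding assay, dose and vesicle batch constant. Every potency will carry its stock solvent and concentration.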